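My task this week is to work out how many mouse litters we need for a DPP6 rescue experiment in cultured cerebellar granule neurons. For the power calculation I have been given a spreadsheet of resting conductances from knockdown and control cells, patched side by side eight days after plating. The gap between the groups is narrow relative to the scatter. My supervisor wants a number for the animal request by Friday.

Day 8 data usually come from patching as soon as the reporter glows, while these neurons are still maturing electrically. DPP6 knockdown changes conductance much more after about two weeks, and side-by-side controls cannot compensate, so this gap could inflate our animal request. The evidence is too qualitative to give me a correction factor. On Friday I will request a pilot at days 14–18, confirming repetitive firing and stable resting potential and input resistance in controls. Its difference and scatter will set the litter count, and the rescue will use that same window.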